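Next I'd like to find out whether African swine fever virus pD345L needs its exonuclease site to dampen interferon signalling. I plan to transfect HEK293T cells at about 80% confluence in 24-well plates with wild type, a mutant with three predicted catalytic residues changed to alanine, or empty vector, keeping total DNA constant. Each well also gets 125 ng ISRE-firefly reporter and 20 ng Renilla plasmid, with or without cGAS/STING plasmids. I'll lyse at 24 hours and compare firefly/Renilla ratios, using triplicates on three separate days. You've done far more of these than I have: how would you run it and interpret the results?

I'd run it much as you describe, adding a Western blot of matched wells. If the mutant suppresses as well as wild type, those residues are dispensable in this assay. If it loses suppression while expressing equally well, that supports a need for the site.

HEK293T cells suit this because they have very little cGAS or STING of their own, so your plasmids should give a clear induction. I'd calculate firefly/Renilla for each well, then express the stimulated values relative to that day's stimulated empty vector. Average the triplicates and treat the three days as your replicates, comparing wild type and mutant directly on log ratios.

What could mislead us? Three alanine substitutions could destabilise the protein, and a missing protein would look just like a catalytic requirement. So I'd give both versions the same tag and compare them at two or three plasmid doses. Since a nuclease might also lower expression from the cotransfected plasmids, I'd probe that blot for cGAS and STING and look at the raw Renilla counts. If those hold steady while firefly falls, you are seeing an effect on signalling.

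The residues are only predicted to be catalytic, so I'd phrase the result in terms of those residues. To say that exonuclease activity itself is required or dispensable, you would need a nuclease assay showing that the mutant has lost it.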